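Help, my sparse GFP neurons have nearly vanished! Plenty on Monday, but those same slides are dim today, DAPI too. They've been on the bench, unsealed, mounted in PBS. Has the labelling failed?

Your labelling is almost certainly fine. The neurons were there on Monday, and DAPI has faded too, which points to storage. Unsealed PBS evaporates quickly, leaving dry tissue, air and salt crystals that spoil both signals, and room light may have added some bleaching.

Look for air pockets or crystals under the coverslip, and image a known good slide at Monday's settings to rule out the microscope. Then soak one dim slide in PBS until the coverslip slides off without force. Wash three times for ten minutes, repeat the DAPI at about 1 µg/ml, and remount in an antifade medium such as ProLong Glass or Vectashield. Let hardening media cure in the dark, or seal liquid ones with nail polish, keeping it away from the tissue.

If the GFP stays dim, stain with an anti-GFP antibody, which usually recognises the protein even after its fluorescence is lost. Try 1:1,000 with 0.3% Triton overnight at 4 °C, or two to three days for thick sections, followed by a fluorescent secondary.

Drying can distort fine dendrites and spines, so use spare sections for those measurements if you have any. Spares keep well in PBS with 0.02% sodium azide, and both they and your finished slides belong in the dark at 4 °C.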